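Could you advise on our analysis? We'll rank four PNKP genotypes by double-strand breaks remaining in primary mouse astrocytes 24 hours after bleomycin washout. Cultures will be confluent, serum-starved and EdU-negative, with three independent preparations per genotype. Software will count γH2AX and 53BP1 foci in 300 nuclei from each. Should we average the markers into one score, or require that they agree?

Cell-cycle differences are the usual worry, but none of your cultures will be replicating. What concerns me is that both analyses treat related measurements as separate evidence. An error that they share survives averaging and passes any test of agreement. Optical probes of muscle oxygen can agree at two spacings while both understate its fall, probably because each also samples the fat above.

Your counts both depend on damage signaling, so a genotype that marks breaks poorly would look good under either rule. In TDP1 mutants, the two markers can disappear together over unrepaired breaks and reverse the order of severity, though the mechanism is unconfirmed. I can only suspect this in your astrocytes.

Build the analysis on neutral comets from every genotype, especially those with few late foci. Reserve cells from each preparation for untreated, washout and 24-hour samples at the imaging dose, and score apoptotic-looking comets separately. Calculate treated minus vehicle mean tail moment per preparation, rank by the 24-hour value, and divide by the washout value for the fraction remaining. Report the foci separately as clearance.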